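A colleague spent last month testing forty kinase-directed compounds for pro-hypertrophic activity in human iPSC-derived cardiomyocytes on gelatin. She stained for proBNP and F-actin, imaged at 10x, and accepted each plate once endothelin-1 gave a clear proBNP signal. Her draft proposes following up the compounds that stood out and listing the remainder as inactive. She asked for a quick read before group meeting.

The inactive list is premature. In these cells, both stains can miss compounds that raise NPPA or NPPB mRNA two- to fivefold, even when endothelin-1 stains convincingly. Following up only the standouts will never recover them. She should run qPCR for both genes on all forty after 24 hours of serum-free treatment, including vehicle, endothelin-1 and 10 nM bryostatin-1 as a moderate control. A compound belongs on her list only when both controls respond and both genes' upper confidence limits, across independent differentiations, fall below a threshold set from vehicle variability.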